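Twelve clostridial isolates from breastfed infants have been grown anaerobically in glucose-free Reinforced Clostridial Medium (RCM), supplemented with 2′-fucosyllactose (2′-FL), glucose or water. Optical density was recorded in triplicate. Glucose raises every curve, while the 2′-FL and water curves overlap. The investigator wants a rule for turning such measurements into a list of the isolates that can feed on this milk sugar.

Extra growth requires that a strain possess the machinery, that the machinery operate in this broth, and that consumption add biomass. Overlapping curves can mean that any one of these failed. Replicates repeat the same failure, and glucose bypasses the additional machinery. Each requirement therefore needs its own check.

For possession, seek an intact GH95 fucosidase gene, then check both for a secretion signal and for a fucosyllactose transporter with its binding protein. Either brings enzyme and sugar together, making the medium suspect. With neither, a negative is expected.

For operation, change the broth, since clostridia that look negative in RCM can consume 2′-FL in yeast-Casitone medium. This effect is unexplained and narrowly documented, so run both media for 48 hours with 1% 2′-FL, each with no-sugar, glucose and uninoculated controls. Within each, calculate extra growth = area under the 2′-FL curve − area under the no-sugar curve.

For consumption, measure residual sugar by thin-layer chromatography, and assay acids.

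The rule follows: substrate loss plus extra growth or fermentation in either medium identifies a user. These twelve remain undetermined.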